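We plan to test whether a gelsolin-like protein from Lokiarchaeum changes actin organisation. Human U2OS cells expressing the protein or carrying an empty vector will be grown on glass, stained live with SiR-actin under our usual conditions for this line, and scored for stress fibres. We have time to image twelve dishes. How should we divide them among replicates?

Replication helps only if the stain can see its target, and here a probe established in animals appears in a project on archaea. A probe can miss a distant relative of its usual target, making something plentiful seem absent. In living Lokiarchaeum, SiR-actin and FastAct_X barely stain, probably because the actin is so divergent, and the original FastAct is the one to use.

That failure, however, concerns archaeal actin in archaeal cells. Here only the regulatory protein comes from Lokiarchaeum. The stress fibres are human actin inside human cells, just what SiR-actin is known to label.

Keep the usual stain. Run three independent transfections on separate days, each with two expressing dishes and two controls. Hold staining and exposure constant, score the images blind, and compare the conditions within each day, treating the day as the replicate.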